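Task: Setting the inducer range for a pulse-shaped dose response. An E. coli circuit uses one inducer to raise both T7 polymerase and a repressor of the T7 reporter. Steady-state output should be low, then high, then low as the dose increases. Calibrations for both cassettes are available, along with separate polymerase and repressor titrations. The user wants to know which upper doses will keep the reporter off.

A prediction built on a fixed off level can wrongly approve all the highest doses. Output may climb again there, since inducer keeps adding polymerase and the leak surviving saturating repressor grows in proportion.

Remedy: Convert each dose into polymerase T and repressor R. Define drive as x = T/K_A, where K_A is the core's activation constant, and calculate

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

The repressor-free titration supplies α, β, K_A and a freely fitted m. The repressor titration supplies K_R and n, while its plateau gives δ = (floor − β)/x. Make sure that plateau is not just a saturated induction cassette. Keep δx outside the fraction so it continues growing after activation levels off.

Accept only doses beyond the peak where G stays below your off threshold. If none qualify, reduce polymerase or weaken the core. Changing operators requires refitting K_R, n and δ.

Evidence for transfer across polymerase levels is limited, so verify that floor minus background scales with x at a second level.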